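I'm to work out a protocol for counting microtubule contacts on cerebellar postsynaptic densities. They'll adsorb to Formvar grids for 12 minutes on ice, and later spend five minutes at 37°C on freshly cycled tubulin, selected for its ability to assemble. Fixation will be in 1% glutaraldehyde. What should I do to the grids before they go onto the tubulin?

Dead tubulin is the obvious worry, but fresh cycling takes care of that. What bothers me is how much bare support the solution will see. Surfaces we think of as containers can accumulate molecules through lots of small attractions. I remember that indocyanine green can image as a ring inside PTFE tubing, probably because the dye coats the plastic.

My equivalent would be microtubules coating the Formvar, brushing against densities and making me overstate binding.

So I need a block, and for this film an ice-cold one can prove inadequate at 37°C, possibly because warming exposes fresh sites. Warm buffer wouldn't cover those. I'll use serum and then albumin on ice, rinse, and block again in 10% goat serum for 15 minutes at 37°C, with protease inhibitors at 1:100 in both serum steps. After a quick rinse comes the tubulin. Before counting anything, I'll make sure that a sample-free grid comes out nearly bare.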